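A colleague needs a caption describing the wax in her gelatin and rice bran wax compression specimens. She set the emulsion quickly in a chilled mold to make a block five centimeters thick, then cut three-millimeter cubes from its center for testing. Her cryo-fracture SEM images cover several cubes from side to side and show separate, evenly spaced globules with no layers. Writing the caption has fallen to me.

Rushing to add a warning about hidden surface layers would attribute to these cubes a history they never had. That concern belongs to slowly dried emulsion films, where wax can reach the air and support faces yet escape notice in a fracture. Her specimens came from the middle of a rapidly set block, so every face is freshly cut interior. I can use the micrographs as they stand, without a dyed batch. My caption will say: "Wax globules were dispersed in the gelatin matrix of cubes cut from the block's center."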